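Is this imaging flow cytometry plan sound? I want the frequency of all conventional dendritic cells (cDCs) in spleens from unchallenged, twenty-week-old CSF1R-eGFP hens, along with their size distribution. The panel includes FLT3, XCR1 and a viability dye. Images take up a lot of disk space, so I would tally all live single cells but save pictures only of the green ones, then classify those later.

Most people would save the green objects first, but that would undercount your cDCs and restrict the size measurements to a subset. In this line, some splenic cDCs show little or no eGFP at twenty weeks, although they carry as much surface CSF1R as the fluorescent ones. The reason isn't known. The loss can be about a fifth in three-week-old birds, but don't apply that figure to your hens or your camera.

Remove eGFP from the collection criteria and save all live singlets. Be strict about viability if you detect XCR1 with XCL1, which can bind dead cells. Plot FLT3 against XCR1 and take the FLT3-high XCR1-positive cluster, checked with fluorescence-minus-one controls. Weak FLT3 isn't enough, because some macrophage-like cells have that too. Measure frequency and size on the whole cluster, and only then split each hen's cells by eGFP.

If storage is too tight, keep your live singlet tally and save images through a generous FLT3 and XCR1 gate instead.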